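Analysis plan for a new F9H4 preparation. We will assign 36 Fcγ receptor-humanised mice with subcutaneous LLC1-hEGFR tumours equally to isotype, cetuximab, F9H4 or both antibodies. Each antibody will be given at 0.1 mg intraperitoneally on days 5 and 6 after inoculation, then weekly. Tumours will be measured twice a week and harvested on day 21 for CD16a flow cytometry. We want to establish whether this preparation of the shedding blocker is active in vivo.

The only tissue scheduled for staining is the one in which cetuximab plus F9H4 lowers CD16a on NK cells and macrophages, despite inhibiting growth. An active preparation could fail that test. We will therefore also draw blood on day 21, where F9H4 prevents cetuximab-induced loss on NK cells.

Both tissues will be stained for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16, using a clone checked for lack of competition with F9H4. The primary outcome will be each mouse's percentage of CD16a-positive blood NK cells.

We will test two contrasts in order. Cetuximab must first give lower values than isotype, or we will declare the blood assay uninformative. We will then test whether the combination gives higher values than cetuximab.

Growth will be analysed separately as efficacy. Tumour staining will be descriptive, since the cause of its fall is unknown, and neither stain will be offered as proof about cleavage. If both blood contrasts hold, we will accept the preparation as systemically active even when tumour CD16a is low.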